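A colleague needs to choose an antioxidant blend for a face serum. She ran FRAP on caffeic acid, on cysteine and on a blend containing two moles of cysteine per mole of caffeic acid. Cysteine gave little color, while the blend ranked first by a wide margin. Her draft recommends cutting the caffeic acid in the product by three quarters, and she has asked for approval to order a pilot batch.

These readings cannot justify the cut. Twofold thiol can roughly double a phenol's FRAP response, and this pair can approach fivefold, beyond what simple recycling predicts. That is assay bias and does not establish better protection. She should rank the candidates again by CUPRAC, where the contributions add. To measure caffeic acid alone, she should add 2.5 moles of mercury(II) acetate per mole of cysteine before the FRAP reagent, handling it as highly toxic and collecting the waste. Evidence beyond pure compounds is thin, so she should also check additivity in the serum base.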